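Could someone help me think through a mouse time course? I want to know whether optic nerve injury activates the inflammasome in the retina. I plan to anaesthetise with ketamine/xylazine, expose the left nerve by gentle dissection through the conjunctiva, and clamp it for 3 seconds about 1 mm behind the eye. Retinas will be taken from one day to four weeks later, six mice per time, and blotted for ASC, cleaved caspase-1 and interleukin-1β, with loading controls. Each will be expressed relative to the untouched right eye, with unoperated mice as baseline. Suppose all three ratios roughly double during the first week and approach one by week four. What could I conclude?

Your comparison includes the surgical approach as well as the crush, so it is worth asking whether dissection alone could produce the signal. It would have to double these proteins inside the retina for days. Gentle conjunctival dissection stays outside the globe and mainly inflames tissues you will discard, whereas the crush injures nearly every ganglion cell axon and provokes cell death and microglial activation during that same week. Provided the retinal circulation stays intact, the approach is likely to contribute little. A sham group at the peak would confirm that, but its absence does not overturn the reading.

The right eye can also mount a mild glial response to injury on the left. That would tend to shrink your ratios, and a late ratio of one could in principle mean that both eyes remain elevated. Your unoperated mice cover this, so compare each eye with them as well.

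Finally, more ASC or pro-interleukin-1β could simply reflect priming or more myeloid cells. You are also measuring cleaved caspase-1, however, which is evidence of activation. Score the processed bands specifically, at about 20 or 10 kDa for caspase-1 and 17 kDa for mature interleukin-1β.

You could reasonably conclude that optic nerve crush causes transient inflammasome activation in the injured retina, with the markers roughly doubling in the first week and subsiding towards baseline by week four, assuming the late values also match the unoperated mice. The blots would not identify the sensor or the responding cells, or show that the inflammasome causes ganglion cell death. Those questions need localisation and inhibition or knockout experiments.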